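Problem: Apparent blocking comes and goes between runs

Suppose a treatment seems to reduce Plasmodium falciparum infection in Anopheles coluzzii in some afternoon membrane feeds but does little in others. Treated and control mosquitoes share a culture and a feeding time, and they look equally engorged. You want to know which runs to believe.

Check whether either group was covered. Keeping A. coluzzii in dark enclosures before, during and after the meal produces more falciparum infections and higher oocyst counts than standard lighting, even at one feeding time and without detectably different meals. Covers on controls alone can mimic blocking, and covers on treated cups alone can obscure it.

Set aside every run that compared covered with uncovered cups as confounded, whichever answer it gave. Rerun with the same light and containers for both groups at all three stages, placing both on every shelf used.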